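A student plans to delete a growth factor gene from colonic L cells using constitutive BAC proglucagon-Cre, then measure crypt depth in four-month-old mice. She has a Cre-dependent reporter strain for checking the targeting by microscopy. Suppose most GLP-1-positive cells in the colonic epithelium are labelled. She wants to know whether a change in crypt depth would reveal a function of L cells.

Question 1: What might epithelial scoring overlook?

It could overlook stroma. In mouse small intestine, this driver labels GLP-1-negative mesenchymal cells that newborn checks and direct promoter reporters miss. Colon needs its own examination.

Question 2: How should she examine it?

She should score the lamina propria in four-month-old reporter littermates with and without Cre. Separate reporter co-stains for GLP-1, vimentin and α-smooth muscle actin are workable, read alongside position and shape.

Question 3: Would altered crypts establish an L-cell function?

No, because deletion elsewhere could contribute. She should withhold that attribution until independent evidence supports it.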